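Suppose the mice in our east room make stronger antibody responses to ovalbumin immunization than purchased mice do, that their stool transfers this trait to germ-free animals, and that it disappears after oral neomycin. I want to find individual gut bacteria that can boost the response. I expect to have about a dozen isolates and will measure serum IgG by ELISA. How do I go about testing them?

The loss of the trait after neomycin is the useful detail. It may give me recipients that lack the important bacteria but retain much of their usual community.

My reflex would be to use germ-free mice, since stool transfer would work in them. In mouse malaria, however, such mice acquire susceptibility from whole contents while failing to respond to a Bacteroides isolate that restores it in the vancomycin-treated source colony. For antibody responses and neomycin, that is a risk to check, and adding isolates back is a first thing to try.

I'll start by measuring whether neomycin depletes my candidates, because a drug can remove a trait while leaving them abundant. If it does deplete them, I'll treat east-room mice, withdraw the drug, and gavage one isolate daily before immunizing, borrowing the eight-day course used for malaria. Untreated roommates will show the full response, and antibiotic-only roommates must stay low through the final bleed.

I'll follow up any isolate that lifts titers above the antibiotic-only group, whatever it does in germ-free or purchased mice.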